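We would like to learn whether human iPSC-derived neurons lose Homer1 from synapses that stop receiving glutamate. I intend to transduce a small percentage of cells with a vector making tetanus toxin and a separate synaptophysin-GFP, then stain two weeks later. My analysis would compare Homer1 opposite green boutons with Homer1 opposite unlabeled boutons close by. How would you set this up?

I would add parallel wells given reporter-only virus. In dissociated rat hippocampal cultures, many boutons lacking the toxin's target, intact VAMP2, show no GFP, so being unlabeled doesn't establish activity. That may or may not carry over to human neurons, but silent controls would blunt any Homer1 difference.

Separate wells exclude toxin from the controls, although their advantage over neighbors is unmeasured. Split one differentiation, transduce and image both sets at matching ages, and compare Homer1 only at sites clearly contacted by green boutons in each.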